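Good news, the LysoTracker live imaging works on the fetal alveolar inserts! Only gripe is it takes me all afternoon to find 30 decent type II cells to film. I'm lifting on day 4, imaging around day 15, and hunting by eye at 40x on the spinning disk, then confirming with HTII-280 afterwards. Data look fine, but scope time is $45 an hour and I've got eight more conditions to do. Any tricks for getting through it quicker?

Stop hunting at 40x and let the stage do the searching. Run a LysoTracker tile scan at 10x or 20x, with low laser power, 2x2 binning and a few z planes to allow for membrane tilt. Mark cells with clusters of large, bright vesicles, then revisit them at 40x as a multipoint list. Check the offset between objectives first, and use hardware autofocus if it holds on your inserts. If your frame interval allows, film five to ten positions per run, favouring fields with several cells.

It may also be worth giving yourself more cells to find. An afternoon for 30 suggests they're sparse, and lifting on day 4 could be why. In CHIR/FGF-based small-molecule medium, fetal type II cells accumulate on top of the sheet after confluence, and do so better submerged. Keep a couple of spare inserts submerged until day 8, leaving a week at air to mature, then image on day 15 as usual and compare HTII-280 counts. If you can wait, lift on day 14 and image from day 21. The gain is uncertain and your data are fine, so I'd only switch for a large one. You would need to use the new schedule for every condition you compare, including repeats of those already done.

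If identifying the cells is the slow part, try HTII-280 live, since it recognises an apical surface antigen. Apply it for 20 to 30 minutes, rinse gently and follow with a fluorescent anti-mouse IgM in a channel clear of your LysoTracker. Check against an unlabelled insert that the antibody and washes don't alter what you measure, especially if that's secretion.

You can also move the search off the clock by mapping inserts on a cheaper widefield scope, with a mark on the rim for orientation. Stagger the dye loading so each insert is ready as the last one finishes, and save the coordinates for your HTII-280 confirmation. Fix your selection criteria beforehand, because picking only the brightest cells could hide a treatment effect.

I'd start with the tile scan next session. Saving two hours on each of eight conditions would be $720.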